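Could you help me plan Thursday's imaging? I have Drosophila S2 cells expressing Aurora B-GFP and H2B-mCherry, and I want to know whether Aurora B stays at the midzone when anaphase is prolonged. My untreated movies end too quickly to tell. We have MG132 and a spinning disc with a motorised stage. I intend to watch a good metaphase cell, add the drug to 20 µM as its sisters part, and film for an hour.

Add the drug much earlier, and choose your cells afterwards. Dosing at separation suits human U2OS and RPE1 cells, but S2 cells need a head start of roughly 30–60 minutes. Your chosen cell would destroy its remaining cyclin B and exit before inhibition took hold.

1. Mark many metaphase cells in drug-free medium, without favouring those about to separate.
2. Take one baseline round, then add MG132 to 20 µM. Note the time and leave it in.
3. Revisit every position about every five minutes for at least an hour.
4. Keep cells that enter anaphase about 30–60 minutes after dosing. Expect earlier ones to exit, and those still in metaphase afterwards to stay there.
5. Film the keepers, allowing at least two hours from dosing.

Check that their chromatids stay separated and condensed, without nuclear reformation, long after controls exit. Measure Aurora B before any return to a metaphase-like arrangement, and compare with untreated anaphases, since Cdk1 remains active. The window rests on few cells, so use Thursday to confirm it.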